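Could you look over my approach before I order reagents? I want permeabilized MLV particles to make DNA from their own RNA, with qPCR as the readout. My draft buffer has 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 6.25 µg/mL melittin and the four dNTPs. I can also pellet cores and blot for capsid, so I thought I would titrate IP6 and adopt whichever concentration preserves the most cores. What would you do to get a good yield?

Put ATP on your order, and use it neutralized at 6.7 mM final. With only dNTPs and IP6, you should expect weak synthesis and hardly any long DNA. CTP at that concentration also works, but GTP and UTP do not. Don't economize, since even a fivefold cut in ribonucleotides can cost you much of the signal.

I would also drop the blot as your selection criterion. Core recovery rises into millimolar IP6, whereas synthesis is best at 40–80 µM and declines above 160 µM. GTP and UTP would look helpful on that blot too. Let DNA yield decide.

Keep your buffer and add the ATP, 40 µM IP6, 52 µM dATP, 60 µM dCTP, 46 µM dGTP and 80 µM dTTP. Leave the magnesium alone unless you test the change. Treat the particles with DNase, inactivate it, and run the reaction for 10 hours at 37 °C before column cleanup and qPCR.

We only know this holds in one MLV buffer system, so make your first experiment a comparison with and without ATP.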